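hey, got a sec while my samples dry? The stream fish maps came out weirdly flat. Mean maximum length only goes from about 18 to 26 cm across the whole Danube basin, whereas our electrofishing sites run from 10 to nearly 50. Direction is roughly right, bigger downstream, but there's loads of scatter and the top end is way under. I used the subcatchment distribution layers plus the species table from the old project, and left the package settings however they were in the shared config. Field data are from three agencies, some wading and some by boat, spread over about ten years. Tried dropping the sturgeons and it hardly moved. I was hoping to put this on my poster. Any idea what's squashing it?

My bet is that the map averages whole species lists, while your field means reflect the few species dominating each catch. Subcatchment lists mix small and large species from every habitat, pulling everything towards the middle. That would also explain why dropping a few sturgeons did little.

Check the weighting in the config, then recalculate your site means using presence only and the same length table. If they shrink towards 18 to 26 cm, local abundance is most of it. Weighting by population over range area is unlikely to restore the spread and can add scatter, since it gives each species one density everywhere. If that's on, try equal weights and keep whichever fits your sites better. Look for a log setting too, as geometric means pull the top end down.

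If the gap remains, it's probably scale, with brooks and main channel sharing one value. Pool sites by subcatchment to check, and filter species by river size to fix it. Then plot boat and wading sites separately, coloured by agency. Boats tend to miss small bottom dwellers, inflating your downstream values.

For the poster, label an equally weighted map "mean maximum length of species present" and put the presence-only comparison beside it. The downstream trend is still worth showing.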